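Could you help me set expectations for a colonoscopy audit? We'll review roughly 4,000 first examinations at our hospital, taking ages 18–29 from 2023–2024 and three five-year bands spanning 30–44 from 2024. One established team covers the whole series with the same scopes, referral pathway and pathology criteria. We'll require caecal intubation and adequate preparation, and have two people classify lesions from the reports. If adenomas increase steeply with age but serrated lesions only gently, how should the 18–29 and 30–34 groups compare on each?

A detection rate is the proportion of examinations that find at least one lesion of a given type. It reflects both how common the lesion is and how reliably the team sees and classifies it. Requiring caecal intubation and adequate preparation helps keep that reliability similar across ages.

Only your youngest group includes 2023, which could matter if detection or referrals changed sharply between years. With adjacent years and the same established team, scopes, referral pathway and pathology criteria, there is little reason to expect that. Any drift would also affect only part of the group. For illustration, if half were examined in 2023 and detection was a tenth lower then, a rate of 4% would become 3.8%, far too small a shift to disturb a steep age trend.

Expect the 30–34 group to have a clearly higher adenoma detection rate than the 18–29 group. Their midpoints are about eight or nine years apart, so something like one and a half to two times the rate would be a reasonable rough expectation, depending on how steep the rise is.

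Serrated detection should be similar or only slightly higher at 30–34. With perhaps several hundred to a thousand examinations per band, the confidence intervals may well overlap, and a nonsignificant difference would fit a gentle rise. Serrated lesions should consequently make up a larger share of the lesions found in the 18–29 group.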